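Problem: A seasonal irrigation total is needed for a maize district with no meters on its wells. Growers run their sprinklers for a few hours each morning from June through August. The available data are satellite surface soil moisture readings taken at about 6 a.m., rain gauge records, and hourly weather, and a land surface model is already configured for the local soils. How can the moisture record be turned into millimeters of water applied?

Make the model irrigate during the hours the growers do. Pulses can keep modeled soil wetter on average than equal water applied continuously, probably because less evaporates. A constant-rate fit then compensates with extra water. Since an offset of 0.01 cm³/cm³ can move the estimate by 20% or more, morning watering can come out about half too high.

With the schedule set, check for model–satellite offsets over similar unirrigated land. Do not rescale the readings to an unirrigated run, which removes the signal. For each 16–24 day window, simulate about 100 candidate amounts. Weight each by exp(−Σ(observed − simulated)²/(2σ²)), where σ is the observation error standard deviation. Normalize the weights, subtract rain from the weighted mean water input, and resample the model states for the next window. If the hours are uncertain, repeat with each plausible schedule and report the spread.

These magnitudes come from one model and site, and other labs' results are mixed. Check yours by simulating a known morning total and retrieving it under both schedules. Judge by seasonal bias, because weekly correlation can stay excellent while the total is wrong.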